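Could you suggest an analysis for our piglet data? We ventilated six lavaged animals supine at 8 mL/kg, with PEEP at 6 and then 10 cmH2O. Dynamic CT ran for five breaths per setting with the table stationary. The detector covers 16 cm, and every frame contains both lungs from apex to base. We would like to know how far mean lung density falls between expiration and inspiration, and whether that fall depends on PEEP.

Ordinary subtraction of the whole-lung means will answer your question.

Breathing motion biases this measurement when tissue enters and leaves the imaged region. In a thin fixed slice just above a pig's diaphragm, density tends to rise towards the hila by about 3 HU/mm, so inspiration brings in denser tissue and conceals part of the fall. Your frames contain both lungs from apex to base. Tissue that moves caudally is still counted, so there is no such exchange to correct.

Proceed as follows.

1. Identify the end-expiratory and end-inspiratory frames of each breath, using the same rule at both PEEP settings.
2. Segment both lungs in each of those frames. Include collapsed regions, which an automatic threshold can miss, and inspect the outlines along the diaphragm.
3. Remove large vessels and bronchi in the same way throughout, since even small inclusions shift the mean.
4. Average the HU values over all remaining lung voxels. If you work from slice means, weight each by its lung volume.
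5. Calculate inspiration minus expiration for every breath. A negative value represents a fall in density.
6. Average the five breaths to give one value per piglet at each PEEP.
7. Take the difference between settings within each piglet, and report the mean paired difference with its confidence interval. Your sample size is the number of animals.

Present the result as the whole-lung density change during ventilation. It needs no displacement term, and motion gives you no reason to call it conservative.

If you later extract a single fixed slice, the issue returns. Reports of the gradient vary between laboratories, so you would then check its direction and size in your own neighbouring slices. For the present question, go ahead with the paired comparison.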